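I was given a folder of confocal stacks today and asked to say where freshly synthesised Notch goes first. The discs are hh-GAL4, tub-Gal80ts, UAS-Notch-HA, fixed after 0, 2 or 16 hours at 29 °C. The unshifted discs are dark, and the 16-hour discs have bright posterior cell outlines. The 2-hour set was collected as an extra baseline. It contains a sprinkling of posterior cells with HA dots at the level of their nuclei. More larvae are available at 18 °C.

Images like these arise when a few cells begin making protein soon after Gal80ts lets go. Cells probably escape repression at different moments, though that explanation is untested. Two hours can be enough, so treating this set as a baseline would discard my best view of new Notch. The 16-hour discs contain protein of too many ages to show what came first.

The dots are probably endoplasmic reticulum, however much they resemble endosomes. I will check that they are absent from the anterior side and co-stain fresh discs for Calnexin.

Then I will repeat the two-hour shift, fix some larvae directly, and cool the remainder to 18 °C. In high-magnification stacks spanning each isolated cell, I will look for Golgin84 overlap after one hour, apical membrane signal after two, and Rab5, Rab7 and nuclear overlap after four. If labelled cells touch, I will trim the pulse.

The schedule is only a qualitative guide, so seeing that order myself is the test. I will not infer a general fraction of responding cells from these stacks.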